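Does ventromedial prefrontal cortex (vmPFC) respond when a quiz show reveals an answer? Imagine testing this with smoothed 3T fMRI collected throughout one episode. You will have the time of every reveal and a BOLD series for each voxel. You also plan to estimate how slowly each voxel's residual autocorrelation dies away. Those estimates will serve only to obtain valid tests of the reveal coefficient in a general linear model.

The data follow y = Xβ + ε, with error covariance σ²V. Choosing W = V^(−1/2) gives Cov(Wε) = σ²I, so least squares applies to Wy = WXβ + Wε. This requires V to include all residual correlation, whatever its source.

When vmPFC decay is interpreted as a cortical timescale, its tendency to be longer at low temporal signal-to-noise ratio needs checking, especially as labs obtain differing results. Here it serves only to test a coefficient. Estimate V from the residuals, leave it unadjusted for signal quality, and prewhiten as usual.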